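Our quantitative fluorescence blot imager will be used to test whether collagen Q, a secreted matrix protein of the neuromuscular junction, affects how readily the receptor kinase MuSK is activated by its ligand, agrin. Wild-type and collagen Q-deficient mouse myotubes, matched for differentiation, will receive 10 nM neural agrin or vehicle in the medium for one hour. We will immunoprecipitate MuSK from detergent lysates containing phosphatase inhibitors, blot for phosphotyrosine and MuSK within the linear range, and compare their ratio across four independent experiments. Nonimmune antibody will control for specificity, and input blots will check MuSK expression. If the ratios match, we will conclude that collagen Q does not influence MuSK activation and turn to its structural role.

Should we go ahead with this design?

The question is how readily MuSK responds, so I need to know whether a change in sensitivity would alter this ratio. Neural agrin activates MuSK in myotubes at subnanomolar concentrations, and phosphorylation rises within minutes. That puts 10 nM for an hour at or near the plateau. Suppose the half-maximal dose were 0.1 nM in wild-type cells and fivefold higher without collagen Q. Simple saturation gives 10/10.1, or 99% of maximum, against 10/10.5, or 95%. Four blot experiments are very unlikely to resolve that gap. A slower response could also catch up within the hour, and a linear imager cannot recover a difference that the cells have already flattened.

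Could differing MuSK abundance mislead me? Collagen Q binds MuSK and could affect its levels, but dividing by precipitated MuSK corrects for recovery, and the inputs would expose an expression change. Neither measurement tells me where that MuSK sits, however. Agrin in the medium reaches only the surface, while detergent releases internal receptors too. A binding partner outside the cell could plausibly change the surface share without changing the total. If deficient cells displayed half as much MuSK but phosphorylated it twice as strongly, both the ratios and the inputs would match, and I would wrongly infer no influence. I cannot tell from the design whether such a shift occurs, so it needs measuring.

I would revise the experiment before going ahead. Label parallel, unstimulated dishes of each genotype with membrane-impermeable biotin, capture with streptavidin, and blot for MuSK against a surface control such as transferrin receptor. Report phosphorylation both overall and per surface receptor. Include a submaximal dose, around 0.1 nM, to address saturation, and confirm that a cytosolic protein is absent from the captured material. Whichever way the result falls, I am confident that matching whole-cell ratios alone would not justify turning to the structural role.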